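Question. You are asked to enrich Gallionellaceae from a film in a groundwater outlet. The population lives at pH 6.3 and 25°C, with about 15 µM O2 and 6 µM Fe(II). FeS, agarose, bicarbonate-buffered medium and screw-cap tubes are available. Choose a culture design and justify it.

Model answer. A gradient tube offers many environments, and the one that counts is where the cells accumulate. In liquid, iron oxidizers probably sink with their oxides onto nearly oxygen-free FeS. The customary semisolid overlay prevents sinking, but supplies only about 10–30 µM O2 and 5–7 µM Fe(II) at the growth band, too little to match mats rich in both.

This population, however, lives at 15 µM O2 and 6 µM Fe(II), within both ranges. The gel will hold it in conditions much like its own, so ordinary semisolid tubes are appropriate. Pour a flat FeS agarose plug, cover it with semisolid medium, and leave air above. Inoculate with diluted film, incubate in darkness at 25°C, and transfer from the growth band.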